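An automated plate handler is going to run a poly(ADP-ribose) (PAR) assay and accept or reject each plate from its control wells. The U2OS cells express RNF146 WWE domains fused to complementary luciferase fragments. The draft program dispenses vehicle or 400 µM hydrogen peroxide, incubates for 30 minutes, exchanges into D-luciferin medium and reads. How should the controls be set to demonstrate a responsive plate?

Start with the source of the counts. WWE binding to PAR assembles active luciferase. Let L(c) be the luminescence at peroxide concentration c. Dividing by vehicle removes baseline brightness:

R(c) = L(c) / L(0).

The separation between positive and negative controls is therefore L(0) × [R(c) − 1]. More peroxide widens that gap only while R is increasing. For these cells and this timing, R increases over approximately 12.5–50 µM, and the signal is suppressed above that. It follows that 400 µM can narrow the gap and make the robot reject a responsive plate.

To choose c, have the robot dispense vehicle and a twofold series covering 3–400 µM, then plot R against concentration and find the ascending portion.

The ratio alone does not show that a change requires PAR binding. Calculate it also for a matched line with nonbinding R163A in the WWE on the N-terminal fragment. A sensor ratio above one with a mutant ratio near one indicates PAR, whereas similar decreases should not be called reduced PAR. Program a positive control on the ascending portion, below the peak.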